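A week after low-dose antibiotics are stopped, the bacteria in a fish tank's water can resemble those of untreated tanks, possibly because water changes flush out both drugs and microbes. A sample from the last day of dosing reveals a disturbance that later samples miss.

The idea to learn is that observations made after a treatment may say little about what happened during it.

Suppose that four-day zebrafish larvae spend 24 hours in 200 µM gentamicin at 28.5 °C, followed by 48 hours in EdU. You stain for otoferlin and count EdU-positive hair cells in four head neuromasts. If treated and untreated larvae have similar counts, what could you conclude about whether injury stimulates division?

Here too, observation starts only when a long treatment ends. The cases match in timing, though not in mechanism.

| Tank | Larva |
|---|---|
| Dosing period | Day in gentamicin |
| Passing community shift | Burst of DNA replication |
| Water sampled afterwards | EdU supplied afterwards |
| "Nothing was disturbed" | "Nothing extra divided" |

You could conclude only that no excess was detected from washout onward. Proliferation crests around 12 to 21 hours after acute injury, so many precursors probably complete S phase in the drug and yield unlabelled hair cells. Direct evidence is thin, but this schedule can hide the entire regenerative increase.

Water must be collected while it is altered, whereas EdU leaves a lasting mark that you can read later. Therefore combine 500 µM EdU with the gentamicin for all 24 hours, alongside EdU-only siblings. Count hair cells in a subset at washout, and chase the remainder for 48 hours in plain medium before comparing both total and labelled hair cells.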